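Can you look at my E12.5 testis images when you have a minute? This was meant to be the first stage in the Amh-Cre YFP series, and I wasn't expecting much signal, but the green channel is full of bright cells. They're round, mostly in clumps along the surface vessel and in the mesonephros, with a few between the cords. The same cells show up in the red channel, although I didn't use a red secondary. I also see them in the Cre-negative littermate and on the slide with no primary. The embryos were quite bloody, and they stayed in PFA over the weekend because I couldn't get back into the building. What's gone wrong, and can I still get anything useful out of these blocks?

Those are almost certainly autofluorescent red blood cells. At E12.5 they are large, round and nucleated, and they collect in the coelomic vessel and mesonephros. Signal in both channels, without Cre or primary, rules out YFP, and the weekend in PFA will have made it brighter.

The blocks are probably usable. Try citrate retrieval at pH 6 for 15 to 20 minutes, then an anti-GFP antibody, which recognizes YFP, with a far-red secondary. Quench with TrueBlack or 0.1% Sudan Black B in 70% ethanol for 10 to 20 minutes, checking a spare slide because Sudan Black can add far-red background. Image an unused channel to identify residual blood, and co-stain for SOX9 or AMH, since real signal should lie inside the cords. If fluorescence remains messy, use DAB after a thorough peroxide block.

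Amh-Cre can label essentially all Sertoli cells by E12.5, despite the often quoted E14 to E15. This may not hold in every colony, so check your cords with anti-GFP. Run an E14.5 or older Cre-positive testis alongside, ideally similarly fixed, before trusting a negative.

For the next litter, let the embryos bleed out in PBS, fix the dissected gonads in 4% PFA for one to two hours or overnight at 4°C, and move them to PBS. I'd recollect E12.5 that way if you want to claim when recombination begins. If the cords are already labeled, add E11.5 as a candidate negative, sexing by PCR because cords haven't formed yet.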